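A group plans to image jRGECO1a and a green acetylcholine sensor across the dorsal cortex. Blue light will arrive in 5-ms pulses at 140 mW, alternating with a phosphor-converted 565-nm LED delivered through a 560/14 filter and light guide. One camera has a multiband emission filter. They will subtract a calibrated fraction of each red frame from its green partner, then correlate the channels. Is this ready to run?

**Model answer.** Photoswitching of jRGECO1a is the familiar objection, but it is unlikely to matter with these brief, moderate pulses spread across the cortex.

The weaker point is that one channel serves as a pure reference, although its detector accepts both colours. Where a second source contributes, its brightness and its changes are assigned to the first, and corrections inherit the mistake. Something similar happens when gel crosslinking is followed by fluorescence: tissue matrix in the gel dims during the reaction, so subtracting the starting value understates crosslinking.

Here, green emission in the red frames would enlarge their baseline, reduce calcium ΔF/F, and import green-sensor and hemodynamic fluctuations. The group could mistake the resulting zero-lag correlation for physiology.

The plan is therefore not ready. A phosphor-converted 565-nm LED also produces light near 425 nm, which can penetrate the narrow filter and excite the green sensor. They should add a 450-nm longpass to that excitation path. Because the leak's size is not established, they should image a green-only specimen with and without the longpass, treating any decrease beyond normal transmission loss as leakage. With it installed, they should recalibrate both directions using purified proteins and buffer, and only then apply their subtraction.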